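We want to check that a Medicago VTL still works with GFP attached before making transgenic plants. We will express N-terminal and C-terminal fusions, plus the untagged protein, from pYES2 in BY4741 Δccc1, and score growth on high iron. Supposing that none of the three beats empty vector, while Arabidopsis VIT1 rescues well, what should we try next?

Most people would blame the GFP, but that could not explain failure of the untagged protein.

When even the unmodified reference gives no signal, ask whether the test organism can display its activity. Strains with an identical mutation may differ in how readily they are rescued, so that a strong protein registers while a weaker one is missed.

VIT1 could be that strong protein here, and all three VTL constructs could be functional. For reasons nobody has established, plant VTLs that complement in DY150 can appear inert in BY4741. The evidence is narrow, but enough to make redesigning your fusions premature.

Change the strain background first. Move the same plasmids into DY150 Δccc1, a W303 derivative, and include its wild-type parent with empty vector. Spot fivefold dilutions on selective galactose medium with and without 5 mM FeSO4. If the untagged VTL fails again, try less iron and check accumulation and localisation. If it rescues, even partly, judge both fusions against it in DY150.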